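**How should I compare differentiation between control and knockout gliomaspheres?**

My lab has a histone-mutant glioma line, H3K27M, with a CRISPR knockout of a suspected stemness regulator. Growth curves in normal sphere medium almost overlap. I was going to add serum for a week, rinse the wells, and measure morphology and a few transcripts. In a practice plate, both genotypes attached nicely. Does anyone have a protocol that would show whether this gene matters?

Allow at least four to five weeks, and make returning spheres your main measurement. At one week, nearly everything is attached regardless of genotype. Two to three weeks of heavy death can then give way to new floating spheres in controls, with few or none in knockouts. Don't throw out flasks that look terrible.

1. Thaw cells that have never seen serum. Resistance from earlier exposure takes about ten weeks to wear off.
2. Dissociate them and plate one million per uncoated T25, as resistant cells are too rare to rely on small wells. Use DMEM/F-12 with 10% FBS and no B27 or growth factors.
3. Keep a matching set in stem medium. Poor knockout growth there would suggest general unfitness.
4. Feed without passaging. Nobody has optimized the schedule, but exchanging half the medium twice weekly is sensible. Spin down what you remove and put the cells back.
5. Take weekly images, and count floating spheres at weeks four to five. Pilot your controls to pick the day, since some lines respond by day 20.
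6. Average ten random fields per flask, then multiply by 25 cm² divided by the field area in cm². Perform three independent runs.
7. Save RNA at baseline, day 3 and week 10. **Keep spheres and attached cells apart at the last harvest**, and check your target protein, OLIG1 and FN1. Attached controls can shut down the target, so rinsing or pooling conceals the phenotype.
8. Between weeks eight and ten, move each fraction into both media and monitor viability and spheres for a month. Attached controls may rebound quickly, and knockouts late or never.

For specificity, add back a guide-resistant copy, accepting that rescue may be incomplete. To address a resistant subclone, retest 10 to 20 cultures founded from one to three cells. Regrowth in almost every control points to plasticity.

The evidence covers few lines, and some never regrow spheres. If your controls haven't after a few months, the assay cannot answer your question.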